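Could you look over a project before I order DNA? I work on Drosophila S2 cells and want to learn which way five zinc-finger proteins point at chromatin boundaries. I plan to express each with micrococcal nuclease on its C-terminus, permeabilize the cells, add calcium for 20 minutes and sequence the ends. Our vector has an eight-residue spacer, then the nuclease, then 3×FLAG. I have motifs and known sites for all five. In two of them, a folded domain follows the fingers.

The natural approach is to keep the spacer short for precision and digest long for yield, but neither reliably gives a better map. A short spacer can stop cleavage altogether, probably because the enzyme cannot reach DNA. Your two proteins with trailing domains are the obvious worry. Where a protein ends in a flexible tail, that tail likely controls the spread of cuts anyway.

Start by moving 3×FLAG in front of the nuclease. With your spacer and a few joining residues, that gives roughly 33 mostly hydrophilic residues.

Next, choose each protein's tagged end by its closeness to bound DNA. This is your best prospect for one-sided cuts, so consider N-terminal fusions wherever a domain or tail gets in the way.

Pilot these constructs, because the advice comes from sparse yeast evidence in which linker length and composition were entangled. Use your short vector only in parallel with the long one for each protein. If a blot shows expression but nothing is cut, extend the linker before deciding that the protein is unbound.

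Stop the main digest at about 30 seconds, and use it for both sites and direction. Your 20-minute sample is optional. Its extra peaks with poor motifs might be collateral cuts in nearby open chromatin, even if they survive control subtraction. That explanation is unsettled, so validate them by another assay, such as ChIP. Also search and align random sites identically, then compare DNA shape and proximity to strong sites.

For profiles, keep motif matches with p < 0.001, as weaker ones may show no asymmetry. Orient them by strand and average ends at each base across 100 bp. Scale counts by genome size divided by mapped fragments, and subtract a free nuclear nuclease sample scaled likewise.

Finally, confirm clear enrichment at known sites over random regions and compare the flanks. Cutting on one side reveals orientation. Cutting on both does not show that the protein binds either way round.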